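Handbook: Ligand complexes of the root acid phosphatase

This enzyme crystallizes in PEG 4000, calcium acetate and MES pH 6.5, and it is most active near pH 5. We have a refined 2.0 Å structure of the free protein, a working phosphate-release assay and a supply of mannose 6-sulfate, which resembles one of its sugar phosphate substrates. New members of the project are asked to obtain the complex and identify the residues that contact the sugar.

1. Measure IC50 from pH 6.5 down to about 3, holding substrate constant. This step matters most, because a charged mimic's potency can change roughly a hundredfold across 2.5 units. Spiking the growth drop may therefore leave the site empty, and the activity optimum is no reliable guide.

2. For competitive inhibition, use Ki = IC50/(1 + [S]/Km), with substrate concentration [S] and each pH's own Km, because competition from substrate also varies.

3. Transfer grown crystals to the tolerated pH with the lowest Ki, in fresh solution containing about 0.6 M buffer. Weak buffer lets carryover and ligand shift the pH.

4. Soak for 10–25 minutes with nearly saturated ligand, since the lattice and competing ions can reduce binding.

5. Cryoprotect at identical pH, buffer and ligand concentrations so that the complex does not dissociate.

6. Require omit density for the sugar too, because a lone tetrahedron may be a free ion.

Support for this procedure is limited. A calcium-free soak at pH 6.5 will help you separate the effects of salt and pH.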